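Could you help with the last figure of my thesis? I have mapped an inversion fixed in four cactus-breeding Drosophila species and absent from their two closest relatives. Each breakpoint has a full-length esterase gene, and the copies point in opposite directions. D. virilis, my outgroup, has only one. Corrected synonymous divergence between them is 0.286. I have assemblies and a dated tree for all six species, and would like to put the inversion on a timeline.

Two gene copies begin diverging when they are duplicated, whether or not anything inverts at that time. With a neutral rate of 0.011 per site per million years, yours give T = 0.286/(2 × 0.011) = 13 million years. They could have spent much of that time side by side before an inversion split them and flipped one. Such breaks are not rare enough to ignore, and D. virilis says nothing about tandem pairs formed after it branched off.

I would build the figure this way.

1. Draw the inversion as a bar from the four carriers' common ancestor back to their split from the nearest uninverted species.
2. Inspect both uninverted relatives, and make a gene tree including neighboring esterases. Finding your two copies adjacent there would strongly indicate that duplication came first.
3. Align the breakpoints, including noncoding DNA. Use 13 million years for the inversion only if it fits the bar and you find signs of staggered breaks, such as duplicated spacer and truncated genes.
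4. Otherwise, give the duplication its own symbol and call it an approximate maximum.

Note in the legend that continuing gene conversion would undermine that maximum, and ancestral polymorphism could extend the bar backward.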